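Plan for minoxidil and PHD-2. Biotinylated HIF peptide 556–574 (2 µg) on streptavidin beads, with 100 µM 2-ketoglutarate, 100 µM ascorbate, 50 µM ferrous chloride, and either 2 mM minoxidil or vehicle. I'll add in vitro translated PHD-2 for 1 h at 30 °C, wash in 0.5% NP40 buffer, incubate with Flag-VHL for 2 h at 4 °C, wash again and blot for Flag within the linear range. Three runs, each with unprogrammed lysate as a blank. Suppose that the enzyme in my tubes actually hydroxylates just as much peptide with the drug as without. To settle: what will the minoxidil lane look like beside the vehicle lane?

The minoxidil lane should look essentially the same as the vehicle lane. VHL recognises the peptide through hydroxylated Pro564, so equal hydroxylation on equal amounts of beads should capture equal Flag-VHL. Both bands should stand well above the unprogrammed lysate blank, which may show a faint band from endogenous hydroxylase activity or nonspecific binding.

The drug lane could come out weaker if minoxidil blocked VHL binding, which would look like enzyme inhibition. For that to happen, enough drug would have to remain during the VHL incubation, or it would have to leave a lasting change on the peptide. Here it is present only during hydroxylation, and the beads are washed before VHL goes in. As a rough estimate, three washes that each leave a twentieth of the liquid behind would take 2 mM down to about 0.25 µM, before further dilution into the binding mix. Minoxidil is a small, uncharged molecule at around neutral pH with no evident way to bind this short peptide tightly or modify it covalently. The little that remains would have to be a potent VHL ligand, and there is no reason to expect that.

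The straightforward prediction therefore holds. After subtracting the blank, I expect a minoxidil-to-vehicle Flag ratio close to 1 across the three runs, with only ordinary scatter from bead recovery and blotting.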